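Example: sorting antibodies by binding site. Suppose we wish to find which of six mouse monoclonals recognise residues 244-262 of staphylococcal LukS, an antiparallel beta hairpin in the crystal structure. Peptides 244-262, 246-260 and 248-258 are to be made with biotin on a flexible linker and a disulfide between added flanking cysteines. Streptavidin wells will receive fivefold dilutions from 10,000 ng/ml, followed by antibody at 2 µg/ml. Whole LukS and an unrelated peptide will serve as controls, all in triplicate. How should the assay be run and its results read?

The main design question is whether the added disulfide could impose a misleading shape. That would matter if it held the peptide far from its native fold, but this segment is already an antiparallel hairpin, and your three peptides are trimmed symmetrically around its centre. Joining their ends should favour roughly the native arrangement. The ring is also unlikely to create specific binding by a monoclonal that independently recognises LukS. The shortest loop may be an imperfect mimic, which mainly limits what you can infer from losing its signal.

Binding to the linker or streptavidin could also give false positives, but your unrelated peptide will expose that, particularly if it carries the same linker and disulfide.

I would go ahead as planned. Confirm that the peptides are cyclic monomers, and keep reducing agents out of the buffers. Load blocked streptavidin wells with about seven fivefold dilutions, from 10,000 down to 0.64 ng/ml, for an hour. Wash, add each antibody at 2 µg/ml for an hour, wash again, and develop with an anti-mouse IgG peroxidase conjugate and TMB. Include wells without peptide and without primary antibody. Whole LukS should be biotinylated for capture or coated on ordinary binding wells.

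Plot background-subtracted signal against peptide concentration, expecting a plateau where the streptavidin saturates. An antibody that binds LukS and gives a titratable signal on 244-262, with a flat unrelated control, recognises this region. Binding to all three peptides puts its essential contacts within 248-258, while loss on shortening suggests that the outer residues provide contacts or support the fold. An antibody that binds only whole LukS probably recognises another site or needs more of the protein than the hairpin supplies. One that fails on LukS as well is uninformative. Use the curves to sort the antibodies, without treating their midpoints as affinities.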